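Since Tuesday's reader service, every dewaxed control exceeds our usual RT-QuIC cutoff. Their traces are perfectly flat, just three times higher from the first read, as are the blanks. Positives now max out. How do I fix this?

The service has most likely reset or changed the gain. Blanks and controls are raised equally from the first read and stay flat, so this is a change in measurement scale, and the same increase is pushing your positives into saturation.

Compare the settings in a run file from before Tuesday with a current one. Check gain first, including whether automatic adjustment is now on, then focal height, flash count, bottom reading and filters (about 450 nm excitation and 480 nm emission). Restore anything that changed. If they match, ask the engineer whether the lamp, detector or optics were replaced or cleaned, since the same gain can then give more signal.

You can reset it in minutes with a finished, still sealed plate. Read it at several gains and choose one that returns the blanks to their old level, with the strongest positives below about 80% of the detector maximum. Fix that gain, then confirm your cutoff on one run of known positives and negatives. Check that shaking and temperature settings survived too.

If you can't match the old scale, derive a new cutoff from the negative controls using your original rule. Runs since Tuesday can probably be rescored for positive or negative calls against their own baselines, with the change documented. The clipped plateaus can't be recovered, so repeat anything for which you need peak fluorescence or curve area.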